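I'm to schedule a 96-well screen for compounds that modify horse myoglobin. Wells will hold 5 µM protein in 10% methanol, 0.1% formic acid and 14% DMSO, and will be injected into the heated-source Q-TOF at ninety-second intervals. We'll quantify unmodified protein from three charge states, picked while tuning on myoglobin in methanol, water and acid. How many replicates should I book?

Replicate numbers depend on scatter, and scatter depends on how much signal I collect. I'd be choosing where to collect it in a liquid that lacks one ingredient of the samples. An added ingredient can move a distribution, and a fixed window then catches only its flank, however often I repeat the measurement.

Here the ingredient is DMSO. If it moves the envelope, I'll get weak peaks, blame suppression, and book extra plates to recover precision that was available a few charges away.

I'd have guessed at higher charge, since DMSO lingers in evaporating droplets. Yet at roughly 5–15% it can lower charge in a heated source, even for acid-unfolded protein, by two to three charges near 15%. It probably compacts the chain. Labs disagree about the effect, so I need to see it on our instrument.

My starting estimate is 0.85–0.9 times the DMSO-free average, which would take 19.4 to about 17. Before booking, I'll infuse a control in the full well solvent with the final source settings and record the whole envelope. I'll take the three adjacent states with the largest sum, confirming that they include the tallest peak and that moving one charge either way gains nothing. Then I'll run repeat control wells on those states and set the replicate number from their scatter.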